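Can something arrive steadily and never build up? At a repaired DNA break in yeast, newly deposited histones should bring an acetyl mark with them, yet its measured level can stay flat. Enzymes probably erase it too quickly. Any pool that is being drained can conceal its supply.

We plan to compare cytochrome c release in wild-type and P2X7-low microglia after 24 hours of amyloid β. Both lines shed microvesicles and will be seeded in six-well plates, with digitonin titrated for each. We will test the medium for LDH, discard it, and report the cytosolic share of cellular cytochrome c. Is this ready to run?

The plan infers delivery from what remains, which understates delivery most where removal is fastest.

| Role | Yeast | Microglia |
|---|---|---|
| Arrival | Histone deposition | Mitochondrial release |
| Reading | Acetyl mark | Cytosolic cytochrome c |
| Probable removal | Erasure | Export |

Wild-type release is therefore liable to be underestimated, so the plan needs changing. Treated microglia appear to load cytochrome c into microvesicles in a P2X7-dependent way, which can shrink or reverse the difference between lines.

An erased mark cannot be recovered, but exported protein can. Whatever LDH shows, spin the medium at 800 × g for 10 minutes, then at 10,000 × g for about 30, and blot the vesicle pellet. Compare lines by mitochondrial loss, 100 × (1 − treated/untreated), using COX IV-normalised signals and each line's own control.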